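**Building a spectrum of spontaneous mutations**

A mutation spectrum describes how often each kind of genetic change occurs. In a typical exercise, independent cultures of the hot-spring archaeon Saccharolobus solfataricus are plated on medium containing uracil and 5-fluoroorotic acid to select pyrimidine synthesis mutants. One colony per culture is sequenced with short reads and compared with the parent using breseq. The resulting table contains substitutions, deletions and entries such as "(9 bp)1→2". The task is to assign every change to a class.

Before counting small indels, compare each duplication's length with the target duplications made by the organism's insertion sequences. Provisionally class matches as element insertions, because breseq can report the repeated target while omitting the kilobase-scale element between its copies. Literal counting exaggerates small indels and hides transposition. The rule's accuracy is unknown, so check the structure. Reads entering opposite element ends from the two flanks, or a flanking PCR product roughly 0.5–2 kb larger than the parent's, support insertion. Reads spanning adjacent copies and both unique flanks establish a tandem duplication.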